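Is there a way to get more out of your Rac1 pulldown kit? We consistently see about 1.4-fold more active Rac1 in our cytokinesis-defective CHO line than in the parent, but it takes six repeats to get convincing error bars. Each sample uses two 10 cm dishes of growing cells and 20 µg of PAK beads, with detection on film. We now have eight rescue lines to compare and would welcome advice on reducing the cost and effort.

For eight rescue lines, I'd switch to a Rac1 G-LISA. It needs roughly 10 to 50 µg of protein per well, so a six-well culture replaces two dishes, and it generally resolves small differences better than pulldowns on film. Ten lines in duplicate across four independent experiments, plus blanks and positive controls, fill one 96-well kit. Pilot parent against mutant first to confirm the 1.4-fold difference.

If you stay with pulldowns, these changes should help most:

- Replace film with a digital imager, since film's narrow linear range adds error. Normalize to total Rac1.
- Try one dish per sample, using 300 to 800 µg of protein, and test 10 against 20 µg of beads with GDP and GTPγS controls.
- Match confluence and feeding times, lyse ice-cold, and snap-freeze single-use aliquots within ten minutes, because Rac1 hydrolyzes GTP quickly.

You may also be able to enlarge the effect. If Rac1 is only elevated during cytokinesis, interphase cells are diluting it. Try 40 to 50 ng/mL nocodazole for four hours, shake off, wash, and lyse as furrows appear, usually 30 to 60 minutes later.

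The biggest saving may be to score all eight lines for binucleation first, then measure Rac1 only in the informative ones, with parent and mutant in every run.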